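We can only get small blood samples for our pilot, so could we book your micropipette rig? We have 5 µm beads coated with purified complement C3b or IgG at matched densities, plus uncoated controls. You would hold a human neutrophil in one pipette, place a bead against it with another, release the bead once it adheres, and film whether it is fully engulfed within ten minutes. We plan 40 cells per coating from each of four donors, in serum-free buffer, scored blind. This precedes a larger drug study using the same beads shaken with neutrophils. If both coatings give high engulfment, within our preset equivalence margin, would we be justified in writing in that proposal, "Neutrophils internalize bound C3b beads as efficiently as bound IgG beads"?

Let's see what could make the two coatings look alike. Serum-free buffer removes the main source of stray antibody and complement, and the uncoated beads will show whether the surface itself drives uptake. Densities are matched and scoring is blind. Four donors is few for equivalence, but a donor-level confidence interval will show whether you meet your margin. Placing the bead bypasses capture, though your sentence says "bound", so that seems fair.

Then there's the pipette holding the cell. It keeps the neutrophil still, but it also sucks part of it into a glass tube, deforming the cortex and maintaining surface contact throughout. Neutrophils can be primed by that sort of handling. Would it matter, given that both coatings get the same treatment?

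I think it could, because the receptors have different requirements. IgG engages Fc receptors, which can trigger ingestion in a resting cell. C3b mainly engages CR1, which on resting neutrophils is good at tethering particles but poor at ingesting them without an activating signal. So the pipette might supply exactly what C3b lacks, while adding little to IgG uptake that's already near its ceiling. You could get high, equivalent engulfment on the rig, yet find C3b beads mostly stuck outside the cells in a shaken tube.

Would your controls catch that? Uncoated beads could stay uneaten even on a primed cell, since they lack the ligand. Releasing the bead still leaves the cell held, and adding donors would just reproduce any bias. We don't know that our handling would prime them enough, but your hoped-for result can't exclude it, and the drug study depends on what cells do without it.

So I wouldn't write that sentence from the rig data, which would support it only for pipette-held cells. I'd skip the booking and spend the blood on a scaled-down version of the shaken assay, with the same beads and buffer. A millilitre should yield roughly a million neutrophils, enough for several small tubes. Stop at ten minutes, stain external beads to distinguish them from engulfed ones, and compare the internalized fraction of cell-associated beads donor by donor. If that meets your margin, the sentence can go in the proposal.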